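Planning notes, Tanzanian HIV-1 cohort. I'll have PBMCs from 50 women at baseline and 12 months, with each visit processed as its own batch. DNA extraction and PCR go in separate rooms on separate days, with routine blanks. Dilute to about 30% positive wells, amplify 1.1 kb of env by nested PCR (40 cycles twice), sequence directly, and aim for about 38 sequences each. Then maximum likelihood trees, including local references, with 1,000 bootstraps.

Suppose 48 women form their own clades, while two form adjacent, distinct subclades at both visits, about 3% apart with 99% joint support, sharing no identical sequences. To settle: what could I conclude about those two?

Your most vulnerable steps are those where tubes, pipettes or opened first-round products could carry template between women, since nested PCR can amplify one stray molecule. But carryover copies an existing virus, so it should put identical or nearly identical sequences inside the source woman's clade. To mimic your result, it would have to supply each woman with her own distinct population, then do so again in a separate batch. That is very unlikely, as is a contaminated shared reagent that spares the other 48 women and the blanks.

The polymerase also introduces errors, and about one in six positive wells will contain multiple templates. Direct sequencing averages out most errors, and mixed traces can be excluded. Neither would generate a consistent separation of roughly 33 bases.

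You could conclude that these two women carry closely related but distinct viruses and very probably belong to the same local transmission cluster, with the link predating baseline. The local references strengthen that reading against a merely common regional strain. A shared male partner or a short chain of unsampled people would fit, but the tree cannot establish direct transmission, its direction or the identity of a source.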